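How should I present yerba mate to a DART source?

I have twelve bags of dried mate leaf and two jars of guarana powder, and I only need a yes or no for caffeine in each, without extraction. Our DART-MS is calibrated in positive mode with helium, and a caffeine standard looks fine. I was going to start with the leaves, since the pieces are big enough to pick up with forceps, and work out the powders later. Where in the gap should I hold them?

Best answer: Enclose them first. Bare dried leaf can scorch and shed into the inlet, so it can contaminate later runs just as powder can.

Fold a 7 cm cellulose filter paper in half twice. Put 10 mg of mate or 20 mg of guarana inside the cone's tip, clamp it shut, and fix the tip on the gas axis. Paper retains the solids while desorbed caffeine passes through. Try 30 seconds at 350 °C for leaf or 200 °C for powder, running empty cones beforehand and after strong samples. Expect some loss of sensitivity.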